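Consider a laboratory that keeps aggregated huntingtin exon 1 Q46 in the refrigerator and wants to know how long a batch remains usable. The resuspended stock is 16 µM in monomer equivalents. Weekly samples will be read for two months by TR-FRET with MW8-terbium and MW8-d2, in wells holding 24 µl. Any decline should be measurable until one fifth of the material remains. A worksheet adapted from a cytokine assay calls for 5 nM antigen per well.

The figure of 5 nM lies about eightfold below what MW8/MW8 TR-FRET can be expected to detect. Its window begins near 40 nM monomer equivalents and covers about two log units, so even fresh aggregates would probably resemble buffer. The same antibodies reach picomolar levels only in the washed electrochemiluminescence format.

Choose the concentration by working backward from the weakest sample. The starting concentration multiplied by the smallest fraction of interest should exceed the detection limit severalfold. Here, 800 nM × 0.2 leaves 160 nM. Dilute the stock tenfold in buffer containing albumin and Tween-20, then combine 12 µl with 12 µl antibody mix. Each 6 µl of well volume requires 1 ng donor and 10 ng acceptor, giving 4 ng and 40 ng. After one hour at room temperature, read at 665 and 615 nm.

The window is only thinly documented and may shift with labeling, reader and aggregate structure. Before committing samples, titrate twofold from a few micromolar to about 20 nM and confirm that 160–800 nM responds proportionally.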